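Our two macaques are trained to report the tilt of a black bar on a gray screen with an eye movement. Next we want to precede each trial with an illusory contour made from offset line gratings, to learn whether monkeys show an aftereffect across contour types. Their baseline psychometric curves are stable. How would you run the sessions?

Keeping the familiar gray screen is the standard choice, but dropping the adaptor's lines can hide transfer even at equal mean luminance, because aftereffects depend partly on background similarity. Train the animals to judge the bar among continuous lines that copy the inducers without their offsets. Include gray and orthogonal-line backgrounds of equal mean luminance for comparison. On each background, subtract the unadapted 50% point from the adapted one, then compare matched and mismatched shifts within each monkey. The supporting evidence is sparse, so let that comparison establish whether it holds in your animals.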